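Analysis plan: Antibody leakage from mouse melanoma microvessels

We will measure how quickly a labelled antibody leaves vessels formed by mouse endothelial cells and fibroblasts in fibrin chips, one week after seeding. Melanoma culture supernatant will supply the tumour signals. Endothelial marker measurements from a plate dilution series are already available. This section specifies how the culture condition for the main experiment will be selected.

Selection will require tortuous vessels that reliably conduct 70 kDa dextran on day seven. Marker intensity will not decide, because it keeps climbing at half-strength supernatant and above, where deformed networks perfuse erratically. Our default will be one-third supernatant from 48 hours, paired with its established schedule of removing added VEGF and FGF from all chips at 24 hours. Support for that fraction is only qualitative, so weaker mixtures will be included. We will also pilot retaining both factors, with and without supernatant, as untreated networks can perfuse under continued supplementation.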